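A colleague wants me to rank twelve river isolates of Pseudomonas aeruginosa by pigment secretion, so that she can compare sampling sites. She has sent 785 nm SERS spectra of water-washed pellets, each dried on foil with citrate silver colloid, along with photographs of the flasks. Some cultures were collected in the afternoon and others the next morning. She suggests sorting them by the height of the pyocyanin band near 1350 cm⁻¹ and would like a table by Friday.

Before sorting, I have to ask what that height represents. The secreted pigment went out with the washes. Any pyocyanin left in the spectrum probably escaped from the cells during drying, so it reflects their contents at collection. Those contents can follow a different clock from accumulation in the flask. A producer may give overwhelming pigment bands at around six hours and almost none the next morning, despite blue-green broth. Her table could end up ranking harvest times and calling good secretors negative.

For secretion, I should assay pyocyanin in cell-free supernatants at a matched growth stage, for example by extraction and absorbance, and account for culture density.

To interpret the pellets, I need early exponential, late exponential and stationary samples of each isolate, all adjusted to one density. Rescaling afterwards cannot undo competition for silver sites. I will verify the full pattern against pigment and nucleobase standards and check the filtered final wash for carry-over. Because the internal store is an inference from limited evidence, I will report these signals separately as cell-associated pyocyanin.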